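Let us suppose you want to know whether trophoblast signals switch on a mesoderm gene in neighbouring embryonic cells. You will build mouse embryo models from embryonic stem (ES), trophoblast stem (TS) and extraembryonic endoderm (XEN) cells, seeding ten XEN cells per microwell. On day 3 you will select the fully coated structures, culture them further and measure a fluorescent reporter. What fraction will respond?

Ten XEN cells per microwell should catch your eye. That many can envelop ES and exclude TS, so a silent reporter might come from a structure that never had the intended neighbours. Seed four to five XEN, five to six ES and about fourteen TS instead. Because the frequency is unsettled and differs from lab to lab, first compare five and ten XEN in your lines, scoring contact as well as coats. Keep five unless ten consistently gives more correct structures, and measure the reporter where ES and TS touch inside a shared coat.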